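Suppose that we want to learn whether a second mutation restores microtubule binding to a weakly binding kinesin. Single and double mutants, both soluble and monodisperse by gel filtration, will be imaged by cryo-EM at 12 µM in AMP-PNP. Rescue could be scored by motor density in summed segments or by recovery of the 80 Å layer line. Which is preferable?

Aggregation is the familiar worry with double mutants, but gel filtration answers it here. More important is that one criterion requires two properties to return together. Such a criterion rejects cases in which only the wanted one is present. Thus a worm mutant can rely on the regulator DAF-16 for long life while, for reasons unknown, its standard reporter genes stay uninduced.

Here the second mutation might restore attachment without restoring a steady grip. The line would remain faint, and a successful rescue would be discarded.

Score density, because the line measures order along with occupancy. Sum segments without selecting for decoration, scale to the tubulin wall, and integrate a generous outer band against bare and saturated wild-type controls. Recovered density with a weak line indicates restored but disordered binding. Verify it by co-sedimentation in the same AMP-PNP buffer, including a sample without microtubules.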